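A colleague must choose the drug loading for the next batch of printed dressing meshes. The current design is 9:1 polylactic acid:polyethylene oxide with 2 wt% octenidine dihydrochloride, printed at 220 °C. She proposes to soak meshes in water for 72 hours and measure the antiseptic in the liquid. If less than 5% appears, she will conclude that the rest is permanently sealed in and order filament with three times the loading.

A low water reading would not justify that order. This blend, printed at 210–220 °C, gives up almost no octenidine to water, but nearly the whole load leaves within three days in a 2 wt% solution of the surfactant Tween 20. She would be calling the drug permanently sealed in when almost all of it is releasable.

She should shake matched, weighed meshes at 37 °C for 72 hours, each in 20 mL of water, Tween solution or a medium chosen to represent the wound. She can read absorbance at 280 nm against standards in each liquid, subtracting blanks from drug-free meshes. Concentration times volume, divided by drug load, gives the fraction released.

The Tween result tells her how much drug can come out, although it is unproven as a guide to what a wound receives. In culture media these prints release only about a tenth or less, so any judgement about exposure of cultured bacteria or cells needs their own medium without surfactant. She should hold the order and choose the loading with both the Tween and wound-medium results in hand.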